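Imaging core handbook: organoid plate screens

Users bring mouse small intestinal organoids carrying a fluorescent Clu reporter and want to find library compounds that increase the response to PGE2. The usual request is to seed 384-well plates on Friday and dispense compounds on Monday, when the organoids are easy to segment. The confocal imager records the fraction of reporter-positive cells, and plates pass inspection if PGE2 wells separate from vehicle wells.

1. Book dispensing for the day after seeding. Spontaneous YAP activity subsides after roughly 72 hours, so a weekend's wait can hide compounds that sustain it.
2. Refresh with or without PGE2 on Day 2 and image on Day 3. Same-age controls account for passaging background.
3. Score (combination − PGE2) − (compound − vehicle) to isolate enhancement.
4. Include 500 µM melatonin as a reference enhancer, because PGE2 alone also passes on plates dosed too late.
5. Compare Day 1 and Day 3 dosing for hits, since the timing evidence covers only melatonin.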